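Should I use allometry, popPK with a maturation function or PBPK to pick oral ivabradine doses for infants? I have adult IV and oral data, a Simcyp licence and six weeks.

Use PBPK, with allometry plus a published maturation function as a cross-check. Ivabradine is cleared mainly by CYP3A4 and is only about 40% bioavailable because of gut and liver first pass, which mature differently. Your IV and oral data help separate the two, and six weeks is enough.

1. In weeks one and two, build the adult model. Derive CYP3A4 intrinsic clearance from the IV data after subtracting renal clearance, then use the oral data to set absorption and gut extraction. Include the active N-desmethyl metabolite if the data allow, as it circulates at about 40% of parent exposure.

2. In week three, verify the CYP3A4 contribution against published interactions. Ketoconazole raises exposure about seven- to eightfold.

3. In week four, test the paediatric model against published data. Ivabradine has been studied in children with dilated cardiomyopathy from six months of age, and the FDA and EMA reviews are worth downloading on day one.

4. In week five, simulate about 200 infants each at 1 to 3, 3 to 6 and 6 to 12 months. Run both hepatic CYP3A4 ontogeny profiles and vary intestinal activity separately. Enter the gut curve explicitly, since switching hepatic profile in v20 also changes it (this may not hold in your version, so check). Target adult steady-state exposure at 5 to 7.5 mg twice daily for maintenance, and start lower, guided by the scenario giving the highest exposure.

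5. Keep week six for the cross-check and report.

For a reality check, the paediatric trial started infants aged 6 to 12 months at 0.02 mg/kg twice daily, while the US label starts at 0.05 mg/kg from six months, with both titrating on heart rate. Below six months you are extrapolating, so plan cautious titration, ECG monitoring and early PK sampling.

PopPK becomes the better choice once you have infant concentrations, since adult data cannot estimate maturation. With a borrowed CYP3A maturation function, it is also your fallback if the PBPK model won't verify. Allometry alone is reasonable above about two years, but risks overdosing young infants.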